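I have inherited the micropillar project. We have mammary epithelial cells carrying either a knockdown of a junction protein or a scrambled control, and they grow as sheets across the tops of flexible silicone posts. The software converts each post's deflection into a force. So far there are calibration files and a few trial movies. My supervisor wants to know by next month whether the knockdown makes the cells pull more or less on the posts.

The natural first move is to grow both lines to the same coverage and compare forces. But my answer could then depend on the coverage I happened to choose. Control traction can drop to nearly a third between about 80% coverage and closure. If the knockdown sits at a steady level in between, I would call it weak before closure and strong afterward. Posts report the same cell-substrate forces as gels, so they offer no protection. The evidence for such reversals is thin, which means I have to find out in these cells.

Above all, then, I need four conditions run together: each line at about 80% and completely closed. Fields with small gaps stay out of the closed group. Cell pairs could tell me about cell-cell forces, but they cannot replace sheets.

I will pilot seeding densities so everything is ready after the same culture time, seeding more knockdown cells if they grow slowly. A few intermediate coverages will show where the control changes. I will start with two or three arrays per condition in three independent experiments, and add more if the pilot is noisy.

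For every field I will log coverage, cells per area and T, the root mean square force on cell-covered posts divided by the area per post. Analysis settings stay fixed. I will average by array, then by experiment, and calculate E = ln(T_knockdown / T_control) for each state. The key estimate is E_closed − E_open, with its confidence interval across experiments.

Then I will plot absolute T against coverage to see which line moves. If only the control falls, I will write that the knockdown lacks the drop at closure, which does not establish greater contractility. To call it flat, I need a narrow interval and deflections above those of bare posts. I will also plot T against cell density, in case reduced crowding contributes.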